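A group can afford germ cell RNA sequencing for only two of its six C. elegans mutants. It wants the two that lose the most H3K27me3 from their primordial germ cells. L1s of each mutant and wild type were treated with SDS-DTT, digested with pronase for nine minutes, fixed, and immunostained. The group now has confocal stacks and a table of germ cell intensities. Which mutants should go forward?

**1. The usual approach is to pick the dimmest two, but that may select the least permeable. Why?**

Equal pronase exposure does not ensure equal antibody access. Without any reported cuticle defect, one strain may need 7 minutes and another 15–30, while a rare one resists 30. The sequencing budget could go to mutants with normal methylation.

**2. How should the larvae be prepared for a trustworthy ranking?**

Digest fresh, similarly sized pellets, sampling 1–2 µL from each under a dissecting microscope every few minutes. Halt each tube individually at the first rise in fragments and single cells by adding 900 µL L-15 with fetal bovine serum to the 100 µL digest. Record the duration, wash twice, fix, and stain. Unstained strains that were still whole at 30 minutes cannot be ranked.

**3. Which number should decide the choice?**

In animals with somatic staining, divide each germ nucleus's mean intensity by that of the nearest somatic nucleus in the same slice, and average per worm. Choose the reproducibly lowest mutants. This assumes unchanged somatic H3K27me3, so suspected body-wide loss needs a separate check, such as an immunoblot.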